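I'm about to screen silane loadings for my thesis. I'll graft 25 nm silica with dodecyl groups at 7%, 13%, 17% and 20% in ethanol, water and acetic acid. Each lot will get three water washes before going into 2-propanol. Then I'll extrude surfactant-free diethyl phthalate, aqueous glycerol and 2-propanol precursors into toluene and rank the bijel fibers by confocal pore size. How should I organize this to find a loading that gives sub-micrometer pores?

The pore sizes in such a screen come from two things together: the grafting level and the pH of the water the particles last sat in. Your washes will leave that near 3. Under those conditions, 13% grafting gives pores up to about 10 µm, so you would reject a loading that gives pores a tenth that size at pH 8. The improvement probably stems from a more negative particle surface that persists in the alcohol.

After washing, measure each lot and add 0.1 M NaOH dropwise, keeping well short of pH 10, above which silica dissolves. Then spin down and redisperse in 2-propanol twice, to 30–40 wt% solids.

At pH 7, expect macrovoids from 7%, central pores of several micrometers from 13%, a sub-micrometer network from 17% and coarse structures from 20%. Even good fibers will contain aligned water cavities. Measure across the full radius, and do not rank by dried-film contact angles, which scarcely respond to pH.

Run all four loadings at pH 7, and add 13% at pH 8 as your leading candidate.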